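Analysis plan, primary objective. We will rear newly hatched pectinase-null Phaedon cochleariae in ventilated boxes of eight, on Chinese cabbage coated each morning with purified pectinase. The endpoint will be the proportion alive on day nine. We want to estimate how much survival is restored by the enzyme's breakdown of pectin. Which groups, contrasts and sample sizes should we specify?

Survival on treated leaves reflects both catalysis and a general benefit of added protein. In these larvae, boiled pectinase and bovine serum albumin (BSA) each give a partial rescue, so the difference between enzyme and vehicle overstates the catalytic effect.

Boxes will be randomized to four concurrent arms: vehicle, active pectinase, boiled pectinase verified as inactive, and BSA. Protein masses will match, and all arms will share one wetting agent. The primary contrast, active minus boiled, will estimate the catalytic benefit. The secondary contrast, BSA minus vehicle, will estimate the general protein benefit. Confidence intervals will account for larvae sharing a box.

A pilot in several boxes will first compare vehicle with BSA at the intended enzyme mass, recording survival and leaf eaten per live larva. If no pilot is feasible, we will assume that the protein controls lie midway between vehicle and active enzyme, and also examine higher and lower values. Since halving a difference roughly quadruples the larvae required, we will size the study for the smallest active versus boiled difference that matters.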